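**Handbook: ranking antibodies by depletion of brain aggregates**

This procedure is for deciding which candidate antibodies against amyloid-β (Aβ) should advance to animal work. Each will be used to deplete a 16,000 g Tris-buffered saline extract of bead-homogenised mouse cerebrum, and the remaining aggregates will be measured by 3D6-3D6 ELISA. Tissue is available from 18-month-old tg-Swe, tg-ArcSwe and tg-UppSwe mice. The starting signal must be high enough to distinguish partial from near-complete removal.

1. **Start with tg-UppSwe if its mutant peptide suits the candidates.** Despite much lower total Aβ, it gives the most signal of these lines in this fraction. Choosing by burden would narrow your measuring range.
2. **Check several brains per line.** Mix and split each extract, spin half at 100,000 g and keep half cold in a matching tube. Assay dilution series against wild-type brain. Expect tg-UppSwe to fall from first to last.
3. **Limit the interpretation.** This measures how much signal sediments without revealing its origin. Diffuse plaque fragments and large assemblies outside plaques are both unproven possibilities, and the tissue choice holds either way.
4. **Mix while dispensing and avoid further clarification.** These are precautions against losing aggregates. Use magnetic beads and a control antibody so that handling losses aren't credited to a candidate.
5. **Include candidates that stain plaques poorly.** They may still bind extracted aggregates.
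6. **Report the spin.** Do not call largely sedimentable material small oligomers. Advance antibodies on their depletion of the 16,000 g extract relative to the control.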